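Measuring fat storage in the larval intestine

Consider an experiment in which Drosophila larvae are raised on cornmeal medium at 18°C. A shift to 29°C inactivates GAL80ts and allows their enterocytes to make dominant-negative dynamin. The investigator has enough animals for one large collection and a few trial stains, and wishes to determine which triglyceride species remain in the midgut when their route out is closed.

Schedule the collection for roughly 6 hours of induction. Retention under this block is transient: droplets appear within 3 hours, crowd the posterior midgut by 6 and are much depleted by 24, perhaps because absorption eventually suffers too. Waiting for fuller expression can thus erase or even reverse the difference sought. As the evidence is qualitative and comes from second instars, spend the trial stains on 0, 3, 6, 9, 12 and 24 hours. Select the earliest time resembling lipophorin deficiency, and collect identically shifted driver-only controls with it.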